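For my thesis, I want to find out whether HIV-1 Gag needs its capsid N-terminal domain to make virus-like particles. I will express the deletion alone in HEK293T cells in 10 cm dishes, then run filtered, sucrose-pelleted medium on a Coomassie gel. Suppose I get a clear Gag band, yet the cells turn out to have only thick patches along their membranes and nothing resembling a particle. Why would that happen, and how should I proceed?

This deletion does exactly that when expressed alone in HEK293T cells. Enough Gag pellets to stain with Coomassie, although assembly is severely abnormal. The observations are compatible because the gel asks only whether Gag left the cells in a filterable, sedimentable form.

Nobody knows what carries it. Aggregated Gag might be shed on membrane fragments, or irregular particles might bud and be missed in sections, but neither idea has been tested.

Organize the work as follows.

1. Transfect the deletion, full-length Gag and empty vector together, so that you have a reference for normal particles and another for ordinary cell structures.
2. At 48 hours, filter and pellet each medium. Use part of each pellet for the gel and a Gag blot, and resuspend the rest without detergent.
3. Fix the cells from those dishes in 2.5% glutaraldehyde, have them embedded, and view 60–80 nm sections by electron microscopy at 50,000×. This is the essential step, however healthy the band looks.
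4. Look for spheres about 100 nm across in the full-length sample. Repeat the experiment if there are none.
5. Compare the mutant's sections with its band. Spherical buds and free particles establish that it forms virus-like particles. Patches alone reveal a mismatch between release and assembly, without explaining it.
6. Before writing that no particles are released, image the mutant and full-length pellets too. Irregular vesicles lined with Gag would not settle their origin, since budding and resealing of fragments can both produce them.

Keep your conclusion to Gag expressed alone in this cell line, because experience with proviral clones, some based only on bands, is that the same deletion assembles and buds. For the outcome you describe, write that the mutant releases pelletable Gag with abnormal assembly, and do not call the domain dispensable.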